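Thimerosal, a vaccine preservative, follows the sample onto the plate in a competitive antibody assay. There it weakens the signal, possibly by damaging the assay's proteins, so preservative-free standards can give a misleading potency.

Blood plasma likewise brings trouble to a protease digestion. Its small solutes, possibly salts, reduce the measured cleavage even in dilute runs, and dialysing them away raises it. Both samples carry their own interference.

**Worked case**

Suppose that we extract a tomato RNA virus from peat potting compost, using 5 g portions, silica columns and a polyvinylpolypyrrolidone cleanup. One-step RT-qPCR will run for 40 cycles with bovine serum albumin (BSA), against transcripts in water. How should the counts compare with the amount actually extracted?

A crude material is being judged against a pure one, so anything that survives preparation can depress its response unnoticed. Peat's humic substances are the counterpart of the preservative and plasma solutes. Suspect low counts, with lightly contaminated compost passing as clean.

In water concentrates cleaned this way, BSA may gain a cycle at most, whereas T4 gene 32 protein can gain 5–8. That evidence is limited, varies between laboratories and may not extend to compost. Try the protein at 25 ng/µL alongside 400 ng/µL BSA, in standards too. Spike viral RNA into extract and water, with and without it, and subtract any native contribution. If it helps, the gap should narrow. Dilute or repurify extracts still more than two cycles late.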